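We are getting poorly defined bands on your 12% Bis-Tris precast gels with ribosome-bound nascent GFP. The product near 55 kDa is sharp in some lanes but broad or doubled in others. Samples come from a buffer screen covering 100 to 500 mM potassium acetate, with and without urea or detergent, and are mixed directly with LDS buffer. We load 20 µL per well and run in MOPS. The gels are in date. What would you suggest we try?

The likeliest cause is the differing sample buffers, particularly the potassium. At these concentrations it can precipitate dodecyl sulfate, even from LDS buffer, and high salt disrupts stacking. A 20 µL load magnifies both effects.

We suggest first loading 5 to 10 µL, with all samples adjusted to the same composition and ideally below 100 mM potassium. If that costs too much signal, use spin desalting columns or pellet the ribosomes, then make up in 1× LDS buffer. Keep samples at room temperature once mixed, and fill empty wells with 1× buffer.

If some lanes remain poor, the pattern should identify the cause:

- Broadening that follows detergent suggests competition with LDS, common with Triton or Tween. Pelleting removes most of it.
- A doublet that changes with urea or heating suggests incomplete denaturation. Mature GFP can stay folded in LDS and migrate differently from the unfolded form. Compare room temperature with 70 °C for 5 to 10 minutes, using fresh 50 mM DTT. Only the folded form will fluoresce in the gel.
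- A doublet that survives cleanup and heating may be partly degraded tRNA, as your 55 kDa product is presumably GFP peptidyl-tRNA. Treat an aliquot with RNase A and EDTA before adding LDS. If both bands collapse to one near 30 kDa, the difference lies in the tRNA, so use RNase-free reagents and shorter incubations. If the lower band persists only in urea samples, it may not be degradation: moderate urea can make peptidyl-tRNA run faster on low-pH Bis-Tris gels, and possibly on these.

For a quick diagnosis, run one good and one poor sample on a single gel, each as is, at quarter load, desalted, heated and RNase treated. Include ladder mixed with your worst buffer, since distortion there confirms a buffer effect. Avoid boiling, which can hydrolyse the tRNA linkage.

MOPS is appropriate for this size. Use it fresh at about 150 V, and consider a 10% or 4 to 12% gel for better separation. If the ladder alone or desalted, RNase-treated samples also look poor, please send us the lot number and a gel image.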